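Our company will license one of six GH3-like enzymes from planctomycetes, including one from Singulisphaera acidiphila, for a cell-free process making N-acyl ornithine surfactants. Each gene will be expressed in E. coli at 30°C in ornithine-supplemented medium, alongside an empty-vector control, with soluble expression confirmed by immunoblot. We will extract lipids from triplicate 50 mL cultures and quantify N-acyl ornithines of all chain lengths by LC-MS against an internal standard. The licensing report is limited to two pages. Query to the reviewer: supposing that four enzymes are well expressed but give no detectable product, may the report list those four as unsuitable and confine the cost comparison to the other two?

The proposed wording turns a failure to accumulate product in E. coli into a verdict on performance in a reactor. That holds only if the cultures give each enzyme a fair opportunity to work.

Several ordinary objections are already answered. Soluble expression excludes absent protein and inclusion bodies, although it does not prove correct folding. The internal standard guards against failed extraction, and measuring all chain lengths avoids overlooking an unexpected homolog. Two productive enzymes would also show that ornithine reaches the cytoplasm and that product can survive and be detected. More replicates would add little.

The acyl substrate is the serious gap. GH3-family enzymes typically activate a free carboxylic acid with ATP before joining it to an amino acid. The medium is supplemented with ornithine, but the acyl partner is left to the host. E. coli keeps most of its fatty acids in lipids or as thioesters, has a small free pool, and makes a narrower range than planctomycetes do. An enzyme needing a higher concentration, or a chain the host scarcely supplies, would give exactly this blank. The two positives do not exclude that, because homologs can differ in both affinity and specificity. Nor can broad LC-MS coverage detect a product whose precursor was missing.

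The four might really be inactive or prefer another amino acid, but this screen cannot distinguish that from substrate starvation. The distinction matters commercially because a cell-free process supplies its own feedstock, and the best enzyme on that feedstock could be among those discarded. The page limit is no obstacle, as six results fit in one small table.

No. Report the four as “no product detected in E. coli; cell-free suitability untested.” Before narrowing the cost comparison, assay all six as purified enzymes with ornithine, ATP, magnesium and the intended fatty acid feedstock under process conditions. I am confident the present evidence cannot justify exclusion, although whether any of the four will prove useful is unknown.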